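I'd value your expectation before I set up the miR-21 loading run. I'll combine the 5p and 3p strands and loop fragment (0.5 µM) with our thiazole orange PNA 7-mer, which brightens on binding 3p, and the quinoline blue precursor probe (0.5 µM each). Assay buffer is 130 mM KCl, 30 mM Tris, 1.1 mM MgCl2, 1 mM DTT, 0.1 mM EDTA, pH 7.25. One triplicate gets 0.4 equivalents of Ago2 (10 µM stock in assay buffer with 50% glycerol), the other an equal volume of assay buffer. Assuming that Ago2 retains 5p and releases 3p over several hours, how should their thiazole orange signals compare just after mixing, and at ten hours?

I'd expect similar signals at first, while 3p is still paired, and then a rise with Ago2 as released 3p binds the PNA. The control does lack glycerol, though, and thiazole orange brightens in viscous surroundings, so could that mimic release? You need 0.2 µM Ago2, a fiftyfold dilution, which leaves 1% glycerol with everything else in the buffer matched. That raises viscosity by roughly 3%, which is tiny beside the response to hybridisation, and any offset would appear immediately without growing over hours. So the two should be essentially equal just after mixing, and the Ago2 triplicate should be clearly brighter at ten hours, reflecting up to about 0.2 µM of released 3p.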